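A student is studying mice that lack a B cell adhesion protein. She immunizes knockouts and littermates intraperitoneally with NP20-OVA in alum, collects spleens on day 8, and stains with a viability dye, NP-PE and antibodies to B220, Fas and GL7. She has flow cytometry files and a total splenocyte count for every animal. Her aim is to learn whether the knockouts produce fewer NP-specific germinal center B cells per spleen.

Most people would begin by counting NP-binding germinal center cells and comparing genotypes, and that is the correct analysis here. Gate live B220+ Fas+ GL7+ cells and identify the NP binders within them. For each mouse, multiply their fraction of all live cells by the live splenocyte count. Compare these numbers with the mouse as the unit, and report total germinal center size alongside them.

A conjugate this dense does cause trouble when the question concerns competition between specificities. High avidity favors NP so strongly that OVA binders barely appear, leaving dominance almost no room to increase. Such a question requires two lighter conjugates, one favoring OVA and one favoring NP, with both populations stained and their ratio compared.

The student, however, is asking how large the NP response is. That measurement needs no visible competitor, and a dense conjugate supplies plenty of cells to count. She can proceed with the files she has, stating her conclusion in terms of NP response size on day 8.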